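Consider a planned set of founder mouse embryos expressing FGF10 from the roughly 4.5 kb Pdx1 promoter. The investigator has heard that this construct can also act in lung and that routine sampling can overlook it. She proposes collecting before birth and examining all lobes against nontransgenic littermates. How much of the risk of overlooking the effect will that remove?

The telling detail is that a mouse has five lung lobes, and sometimes only one is affected.

Let p be the fraction of founders with malformed lungs, about one half, and s the chance that sampling catches an affected lobe. Assuming independent founders, each is uninformative with probability 1 − ps, so the chance of at least one detection among n is 1 − (1 − ps)^n.

Collecting only pancreas and gut makes s zero. Assuming the worst case of one affected lobe, choosing a lobe at random makes s one fifth, and five founders give about 41%. Examining every lobe makes s one, assuming the malformation is recognized, and gives about 97%. The remaining 3% is the chance that no founder is affected.

Prenatal collection avoids losing founders to deaths around birth. Expression needs its own confirmation, by transgene-specific RT-PCR and in situ hybridization at several levels, because strongly expressing cells are scattered. None of this proves that a normal-looking transgenic lobe escaped earlier exposure.

She should therefore collect at least five founders at E18.5, process each lobe separately and use nontransgenic littermates as negatives.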